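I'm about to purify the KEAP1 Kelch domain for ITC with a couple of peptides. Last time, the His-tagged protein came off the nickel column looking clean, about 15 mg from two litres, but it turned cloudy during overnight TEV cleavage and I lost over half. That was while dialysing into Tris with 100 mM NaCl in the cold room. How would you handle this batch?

I'd keep the salt up and the protein well reduced throughout cleavage. The Kelch domain has several exposed cysteines, so oxidation is my first suspect if there was little fresh reductant, with low salt, concentrated protein and leached nickel adding to the trouble.

1. Run the nickel column in 50 mM Tris pH 8.0 (set cold), 300 mM NaCl, 5% glycerol and 0.5 mM TCEP, with your usual imidazole.
2. Dilute the eluate to about 1 mg/ml straight away and add 1 mM EDTA to catch the nickel. Desalt into the same buffer without imidazole, raising the TCEP to 1 mM. Dialysis is also fine, with a buffer change to clear the EDTA.
3. Before committing the batch, try 50 µl aliquots overnight at 150, 300 and 500 mM NaCl, with and without TEV. Spin them and run supernatant and pellet on a gel. Precipitation only at low salt gives you your fix, while precipitation only with TEV suggests the cleaved protein is less soluble, or that the TEV itself is dropping out.
4. Cleave the rest in the best condition with 1:50 TEV by mass, overnight at 4 °C without shaking.
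5. Spin, pass it back over nickel with 20 mM imidazole, and run Superdex 75 in 25 mM HEPES pH 7.5, 200 mM NaCl and 0.5 mM TCEP, with more salt if the test calls for it.

If removing the tag is the problem, leave it on and go straight to gel filtration. The tagged domain is generally fine for peptide ITC.

Start with 20 µM protein in the cell and 200 µM peptide in the syringe, halving both for tight ETGE peptides and going higher for weak DLG ones. That is only about 0.7 mg/ml, so there's no need to concentrate hard. Save the gel filtration buffer for dissolving the peptides, and check their pH, since residual TFA can give large background heats.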